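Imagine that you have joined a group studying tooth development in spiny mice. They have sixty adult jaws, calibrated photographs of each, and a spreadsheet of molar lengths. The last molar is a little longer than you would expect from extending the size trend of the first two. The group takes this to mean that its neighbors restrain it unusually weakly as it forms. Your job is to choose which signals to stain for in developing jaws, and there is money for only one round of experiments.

Work out the departure for both crown length and crown area before you order any antibodies. The whole project assumes that this tooth is oversized, and so far you know only that it looks long.

Why might area disagree? It brings in width. A broad second molar raises the area you expect of the third, while a narrow third molar lowers the area you find. The very same tooth can therefore be too long and too small. Nor can we simply pick a winner. The inhibitory cascade model was framed in area, but length may be less tied genetically to body size.

So return to the photographs. Take repeated readings of each crown's greatest mesiodistal length and buccolingual width, and multiply them for area. Compare sexes and collecting sites before pooling. Provided third molars are always present, a ratio whose coefficient of variation exceeds about 15% hints at a mixed sample.

Now do everything twice, on the same animals. Calculate D = (M3 − 2M2 + M1)/M1 for each, and bootstrap a 95% interval for the mean. Positive means larger than predicted. Fit M3/M1 against M2/M1 by reduced major axis, looking for slope 2 and intercept −1.

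A sample can sit near that line without varying along it. Since you have the necessary 40 to 50 complete rows, also test these equalities, allowing for measurement error:

Var(M3) = 4Var(M2) + Var(M1) − 4Cov(M1,M2)
Cov(M1,M3) = 2Cov(M1,M2) − Var(M1)
Cov(M2,M3) = 2Var(M2) − Cov(M1,M2)

Finally, put your two intervals for D side by side. If both are above zero, you have an enlarged tooth to explain. If they disagree, state each result with its measure and examine the width ratios, because your experiment may need to address crown shape. Evidence for reversal is limited to one species, so let your own jaws tell you whether it happens here. Then choose your stains.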